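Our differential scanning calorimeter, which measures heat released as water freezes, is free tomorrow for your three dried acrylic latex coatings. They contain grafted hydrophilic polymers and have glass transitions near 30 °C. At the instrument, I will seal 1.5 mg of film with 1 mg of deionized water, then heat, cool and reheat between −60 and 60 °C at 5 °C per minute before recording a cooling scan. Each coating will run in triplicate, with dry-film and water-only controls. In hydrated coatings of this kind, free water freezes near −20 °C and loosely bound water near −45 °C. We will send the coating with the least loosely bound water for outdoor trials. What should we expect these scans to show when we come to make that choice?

Each pan will contain 40 percent water by mass, which should be ample to hydrate the grafts. However, water can only freeze as a loosely bound population after entering the film, and these films start dry and first meet water at the instrument.

The thermal cycle offers some opportunity for uptake. At 5 °C per minute, going from 30 to 60 °C and back takes twelve minutes, so two excursions give about twenty-four minutes above the dry glass transition. For much of the remaining time, the polymer is stiff or the water frozen. Individual water molecules can cross a thin acrylic film within minutes, but filling hydrophilic domains requires sustained transport through a matrix that dissolves little water and must yield to swelling. That commonly takes hours to days. Moreover, the first water absorbed binds tightly and does not freeze, so partial hydration may produce no loosely bound signal.

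Sensitivity is less worrying. Even 15 micrograms of freezable water, one percent of the film mass, would release a few millijoules, which is measurable. Overlap should also be manageable. Supercooling makes free water freeze at variable temperatures, but the expected peaks are about 25 degrees, or five minutes, apart. Incomplete hydration thus remains the main risk, and the controls would not expose it. Triplicates could agree closely while all being equally far from equilibrium.

The likeliest outcome is a large free-water peak near −20 °C with little or nothing near −45 °C for all three coatings, leaving no sound basis for choosing. This is probable rather than certain, since thickness and graft content affect uptake, but the smallest peak could simply identify the slowest film to wet. Seal the films with water now and allow several days of hydration before the deciding scans. Choose a coating only once its loosely bound peak area per gram of dry film, and those of its rivals, stop changing between soaking times.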